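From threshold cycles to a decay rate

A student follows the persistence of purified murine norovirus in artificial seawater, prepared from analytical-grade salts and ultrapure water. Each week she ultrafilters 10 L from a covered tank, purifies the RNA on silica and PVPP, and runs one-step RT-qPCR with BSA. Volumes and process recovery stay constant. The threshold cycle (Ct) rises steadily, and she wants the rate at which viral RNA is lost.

Suppose a reaction receives N RNA copies, of which a fraction f becomes amplifiable cDNA. With fractional efficiency E, the signal reaches a fixed threshold T when

T = fN(1 + E)^Ct.

If f and E stay constant, comparing time t with the start gives

N(t)/N(0) = (1 + E)^−[Ct(t) − Ct(0)].

That assumption can fail in natural water concentrates. Humic substances survive cleanup and probably lower f, so inhibition resembles RNA loss. BSA often restores little of the signal, and one would also include T4 gene 32 protein at 25 ng/µL.

This seawater was made from pure salts and ultrapure water. It has no source of humics, and extraction removes the salts, so the existing mix and ordinary calculation apply.

For first-order decay, N(t) = N(0)e^(−kt). Regress Ct on time, take E from the standard curve, and calculate

k = slope × ln(1 + E).

A routine RNA spike into extract and water will confirm the assumption. Before extending the work to natural seawater, test gene 32 protein on those extracts, as its reported benefit is inconsistent.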